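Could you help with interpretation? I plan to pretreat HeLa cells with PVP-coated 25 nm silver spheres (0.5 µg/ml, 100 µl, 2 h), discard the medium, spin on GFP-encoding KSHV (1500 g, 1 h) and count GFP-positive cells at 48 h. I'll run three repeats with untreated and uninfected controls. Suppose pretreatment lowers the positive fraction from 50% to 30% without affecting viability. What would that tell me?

If it holds across your three repeats, it would tell you that silver pretreatment reduces KSHV infection of HeLa cells, as scored by GFP, at a dose that leaves them viable. Going from 50% to 30% is a 40% relative reduction. Allowing for cells that receive more than one virus, a rough Poisson estimate gives a fall from 0.69 to 0.36 successful infections per cell, or about half.

I did wonder whether leftover medium could carry enough silver to inactivate the inoculum, since you don't mention a wash. Each well starts with only 50 ng, though. If a few microlitres remain and you add around 100 µl of virus, that leaves roughly 1 to 3 ng, at a concentration some twenty to fifty times below an already low dose. That is an unlikely explanation for halving infection, so the effect most plausibly comes from silver that the cells bound or took up, or from their response to it.

Unchanged viability argues against simple loss of susceptible cells, the uninfected wells set your fluorescence background, and a 50% baseline leaves good room to measure a decrease. Because GFP at 48 hours requires attachment, entry, nuclear delivery and reporter expression, the result covers those steps together without singling one out. You could report that a two-hour pretreatment at 0.5 µg/ml lowered the proportion of GFP-positive cells by about 40% without detectable loss of viability.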